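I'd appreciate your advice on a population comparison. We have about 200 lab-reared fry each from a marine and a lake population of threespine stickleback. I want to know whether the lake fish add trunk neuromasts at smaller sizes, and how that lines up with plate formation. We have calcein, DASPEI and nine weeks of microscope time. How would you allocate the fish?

The natural first choice is to double-stain a few fish from each population weekly. Calcein allows that, but DASPEI becomes an unreliable neuromast label when developing sticklebacks get it repeatedly, which could blur your comparison. The case for this is anecdotal, and it hasn't held consistently from lab to lab.

For plates, keep some fish from each population individually and give them only 0.2% calcein in zebrafish embryo medium, for 10 minutes weekly. For neuromasts, sample other fish over matching size ranges. Give calcein, then one to two days later 0.025% DASPEI in embryo medium for 15 minutes, once only. Confirm that earlier plates stay traceable and both structures are scorable at every size.

Meanwhile, restain a few from each population for all nine weeks, comparing counts and brightness with stage-matched, first-time siblings handled, anaesthetised and imaged identically. Good agreement with clear labelling would permit restaining, while fading in both groups means examining stage, handling and dye.

You have plenty of fry, so start the size series now and compare populations at equal lengths.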